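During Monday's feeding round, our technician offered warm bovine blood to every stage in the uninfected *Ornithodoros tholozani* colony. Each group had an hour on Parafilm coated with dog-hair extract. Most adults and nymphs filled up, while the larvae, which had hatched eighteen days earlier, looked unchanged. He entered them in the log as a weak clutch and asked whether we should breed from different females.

Records like these arise when all stages are given a membrane that only the larger ticks can readily use. The larvae are apparently too small to attach, so even a healthy clutch stays flat while older ticks engorge on the same blood. Different mothers would probably give the same outcome.

He should keep this clutch and let it feed while immersed. It is already within the working age range of 14–32 days. He should put five larvae straight into 100 µL of heparinized bovine blood in each of a few 1.5 mL conical tubes, then leave them in a 35°C bath overnight. The blood must be *Borrelia*-negative by PCR and a week old at most.

Next morning, the larvae need three rinses with phosphate-buffered saline and drying on tissue. Fed ones go singly into ventilated tubes, kept dark at 25°C and 80% relative humidity, and unfed ones can try again in a week. A few deaths are normal. The best duration remains uncertain, so he should note the hours and confirm moulting before scaling up.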